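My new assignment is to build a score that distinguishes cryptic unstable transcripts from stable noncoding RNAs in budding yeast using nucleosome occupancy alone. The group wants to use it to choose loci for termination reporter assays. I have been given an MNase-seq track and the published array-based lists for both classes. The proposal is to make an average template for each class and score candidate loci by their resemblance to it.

A rushed template could encode 3′ depletion borrowed from mislabelled stable RNAs, sending the wrong loci into our reporters. I will first check the labels against matched, replicated, strand-specific RNA-seq, calculating (rrp6Δ + 1)/(wild type + 1) per base from coverage per ten million mapped reads. Entries holding around twofold or higher are confirmed, and faint ones stay undecided. I will profile confirmed and unconfirmed entries separately and build the unstable template from confirmed ones only. Any dip concentrated in the others must not count as evidence of instability.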